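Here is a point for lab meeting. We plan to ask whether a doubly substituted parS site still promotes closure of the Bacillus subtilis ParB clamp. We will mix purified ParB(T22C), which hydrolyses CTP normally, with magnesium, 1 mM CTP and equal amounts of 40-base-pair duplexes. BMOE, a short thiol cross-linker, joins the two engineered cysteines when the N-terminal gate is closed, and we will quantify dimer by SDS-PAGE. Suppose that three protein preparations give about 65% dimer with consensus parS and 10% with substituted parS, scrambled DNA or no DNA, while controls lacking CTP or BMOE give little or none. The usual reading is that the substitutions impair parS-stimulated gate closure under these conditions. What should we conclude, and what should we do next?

The claim under review is that the substitutions impair parS-stimulated gate closure under these conditions. The first question is whether cross-linked dimer reports closure. Engineered cysteines could join through disulfides or chance collisions, but little dimer forms without BMOE or CTP, and the large increase requires consensus parS. A damaged protein is equally unconvincing, since the variant hydrolyses CTP normally and three preparations respond alike.

The short DNA might seem a problem, because closed clamps can slide off the ends of a 40-base-pair duplex. That would undermine an assay of retention on DNA. Here, however, the cross-link records the state of the protein whether or not DNA remains inside, and the consensus duplex of the same length gives 65% dimer. Hydrolysis and reopening likewise apply to every reaction, and 1 mM CTP evidently sustains a strong signal.

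Timing deserves a thought, since one parS site can promote closure of many ParB dimers. Given long enough, a weakened site could catch up with the consensus and appear normal. That would conceal a defect, however, and cannot account for the one observed. The substituted site gives the same 10% as scrambled DNA and no DNA, so no stimulation is detectable, although slight residual activity is not excluded. Poor annealing of that particular duplex is conceivable, but nothing points to it, and two substitutions in a fully complementary 40-base-pair molecule should scarcely affect its stability.

Finally, the substitutions could weaken initial binding or interfere with a later step that triggers closure. The experiment does not separate these mechanisms, but either one is an impairment of parS-stimulated closure, so the stated conclusion holds in both cases. A binding measurement would answer a different question and is not needed to support this one.

None of these alternatives gives a good reason to change the design, and the usual reading can be accepted with high confidence. The experiment should proceed as planned and, with these results, be reported as showing that the double substitution reduces parS-stimulated ParB gate closure to background under the conditions tested.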